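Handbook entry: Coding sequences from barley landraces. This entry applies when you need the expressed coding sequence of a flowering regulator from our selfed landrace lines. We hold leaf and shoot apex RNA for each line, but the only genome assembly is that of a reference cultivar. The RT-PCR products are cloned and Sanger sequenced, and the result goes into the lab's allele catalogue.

1. Search the reference for extra exon copies, including many kilobases upstream. Duplicated first exons can give even a selfed line two coding sequences.
2. **Amplify every line with two non-overlapping 5′ UTR forward primers from the outset.** Place one near the start codon and one farther upstream, pairing each separately with one 3′ UTR primer. Transcripts with different UTRs can amplify so unequally that the primer decides the majority clone. Repeating a PCR repeats its bias.
3. Keep tissues separate and clone all product sizes, because copies can differ in expression and length.
4. Sequence about twelve clones per reaction. Tally reactions separately by coding and UTR sequence together, because pooling hides disagreement. Look for singletons among the other primer's clones.
5. Catalogue one sequence only if both primers support it and no alternative recurs, splice variants aside. Agreement can still miss a divergent copy.
6. Otherwise, sequence the genomic locus and upstream region, assign transcripts to copies or alleles, and record every confirmed form. Judge abundance by 5′ RACE, which needs no gene-specific forward primer.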